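A protein purifier naturally assumes that if lysozyme-treated bacteria burst, their walls have been digested. Yet wall-binding proteins can still overwhelm the preparation, probably held together by scraps of wall that the enzyme never reached.

A transporter researcher trusts a supposedly permeant reagent to modify an inward-facing cysteine. Yet inhibition can stay partial until detergent opens the membrane. Both have taken generous exposure on the outside as proof of arrival inside.

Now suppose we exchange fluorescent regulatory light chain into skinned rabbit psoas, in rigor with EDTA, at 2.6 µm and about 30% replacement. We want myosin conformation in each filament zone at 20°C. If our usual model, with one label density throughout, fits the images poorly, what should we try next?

We too are assuming that what we add arrives everywhere. Our agent is the light chain, and our wall or membrane is probably the crowded overlap lattice. Look for excess label in the P-zone, near the filament center and largely outside overlap. Ease of entry seems to beat any loosening by cross-bridge strain. Force a uniform fit, and you may invent structure to explain that brightness. Other labs get mixed results, so test your own fibers.

We can't dissolve our barrier, since we're studying it. Instead, measure the blur, give each zone its own density, and see whether the fit improves. Then record parallel and perpendicular emission under both excitation polarizations, and read conformation from intensity-normalized orientation, confirming that it holds with either density model.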